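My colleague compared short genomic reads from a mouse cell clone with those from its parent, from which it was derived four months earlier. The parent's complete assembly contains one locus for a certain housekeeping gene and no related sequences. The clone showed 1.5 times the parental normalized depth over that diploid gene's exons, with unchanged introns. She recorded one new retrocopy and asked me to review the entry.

Most people would read exon-only excess as an intronless copy, and here that is right. The reading becomes unsafe when an extra copy is old enough for its introns to have diverged beyond short-read alignment. This copy arose within four months, from a genome with no divergent version to amplify. Any duplicated introns would still match the parent's and would have gained depth too. The usual estimate from the exon ratio, 2 × 1.5 − 2, gives one extra copy. I approved her entry without requesting long reads.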